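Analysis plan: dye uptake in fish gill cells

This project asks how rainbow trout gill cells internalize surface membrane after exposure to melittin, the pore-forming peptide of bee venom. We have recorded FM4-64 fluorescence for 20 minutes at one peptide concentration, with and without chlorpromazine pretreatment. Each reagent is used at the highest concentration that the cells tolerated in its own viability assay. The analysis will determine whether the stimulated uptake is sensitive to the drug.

Reagents tolerated separately may injure cells together, and the injury could add fluorescence that conceals inhibition. Before interpreting unchanged uptake, we will therefore run vehicle, drug, peptide and both together, including several lower melittin concentrations. In every group, we will divide propidium iodide-positive cells by total cells during the recording window. A concentration will enter the analysis only if uptake is stimulated, permeabilization stays below about 5%, and chlorpromazine adds no damage. If none qualifies, we will replace the drug. These counts will show whether such an interaction occurs in gill cells.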